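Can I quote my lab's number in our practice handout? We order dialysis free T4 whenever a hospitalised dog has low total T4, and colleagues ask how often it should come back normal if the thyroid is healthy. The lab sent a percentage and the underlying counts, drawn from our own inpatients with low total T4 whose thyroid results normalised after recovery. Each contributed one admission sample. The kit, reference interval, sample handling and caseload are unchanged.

Yes, quote it. Trouble arises when a percentage covers all sick dogs, because those with normal total T4 nearly always have normal free T4 and push the figure up. Borrowing from another laboratory is also risky, since the proportion can change greatly with measurement conditions.

Your number already comes from euthyroid dogs with low total T4, seen in your hospital and tested the way your next patients will be. It needs no adjustment, and there is no reason to replace it with a broad range from elsewhere.

Divide the normal results by the number of dogs to confirm the percentage, add an exact binomial 95% interval, and print both with the kit name and reference interval. In R, binom.test(x, n) gives the interval for x normal results among n dogs.

Remind colleagues that low free T4 during illness does not establish hypothyroidism and calls for a retest after recovery, two to four weeks after discharge. Laboratories get mixed results, so anyone sending samples elsewhere should check that laboratory's own figure.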